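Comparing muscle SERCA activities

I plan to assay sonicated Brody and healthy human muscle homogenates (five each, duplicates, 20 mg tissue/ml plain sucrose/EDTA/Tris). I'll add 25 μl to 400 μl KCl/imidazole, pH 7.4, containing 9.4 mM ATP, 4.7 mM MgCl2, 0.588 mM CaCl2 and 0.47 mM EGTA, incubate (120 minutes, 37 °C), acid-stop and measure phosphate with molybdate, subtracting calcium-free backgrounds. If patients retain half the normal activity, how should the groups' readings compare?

The readings will track activity if the rate holds reasonably steady, so it is worth checking whether two hours would exhaust the ATP. Each tube contains 0.5 mg of tissue and about 3.8 μmol of ATP. At a rough SERCA activity of 5 to 10 μmol per minute per gram of muscle, healthy samples would release 0.3 to 0.6 μmol of phosphate, using about 8 to 16% of the ATP. Even allowing for background ATPases, several millimolar ATP remains, ample for SERCA and well above the accumulated ADP, so any slowing should be modest. Gradual enzyme decay would lower both groups by a similar fraction and largely cancel in the ratio.

Calcium slightly exceeds EGTA, leaving enough free to activate the pump, and the calcium-free tubes correct for calcium-independent ATPases and spontaneous ATP hydrolysis.

After background subtraction, the Brody samples should therefore read about half the healthy value, roughly 0.15 to 0.3 μmol of phosphate per tube against 0.3 to 0.6 μmol.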